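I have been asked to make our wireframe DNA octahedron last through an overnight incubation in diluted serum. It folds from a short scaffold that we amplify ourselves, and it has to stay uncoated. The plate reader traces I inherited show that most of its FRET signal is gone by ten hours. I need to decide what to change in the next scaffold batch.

Traces like these arise as serum nucleases cut exposed DNA and the dyes separate. I can slow that by making the scaffold with α-thio-dNTPs, replacing 20% of each nucleotide (40 µM thio plus 160 µM normal). Around 15–20% should roughly double ten-hour survival. I must not add as much as the polymerase accepts, because folding suffers at 35% and is poor at 50%, where PCR still works. Extra staples are unlikely to help. The optimum is approximate for this shape, so I will check folding by microscopy and serum survival against unmodified particles.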